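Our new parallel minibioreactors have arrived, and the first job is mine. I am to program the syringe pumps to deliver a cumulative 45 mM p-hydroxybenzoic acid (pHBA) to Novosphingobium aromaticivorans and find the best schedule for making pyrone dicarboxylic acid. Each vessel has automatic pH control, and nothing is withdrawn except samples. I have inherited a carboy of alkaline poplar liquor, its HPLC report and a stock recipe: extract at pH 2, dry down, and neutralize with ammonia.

Slow pumping can keep pHBA low because the cells consume it, but most of the accompanying ammonium will accumulate whatever schedule I choose. This recipe probably collects other acids too, pushing the ammonium-to-pHBA ratio toward four. Allowing another 0.6 for pH control, I get (4 + 0.6) × 45, or over 200 mM. Conversion starts suffering around 100 mM, so I could be ranking schedules in uniformly inhibited cultures.

The stock comes first, then. I will extract the liquor twice with ethyl acetate at pH 5.5 to leave stronger acids behind, and draw the pHBA out of the solvent with many portions of plain water. After concentrating the water and neutralizing with ammonia, I will measure the ratio. At 1.1, my estimate falls to about 77 mM. If it is much higher, I must clean the stock again or deliver less.

Only then will I compare schedules, all holding pHBA under 20 mM. The 0.6 allowance is weakly established and recovery may vary between liquors, so I will log each vessel's base use and assay the spent liquor.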